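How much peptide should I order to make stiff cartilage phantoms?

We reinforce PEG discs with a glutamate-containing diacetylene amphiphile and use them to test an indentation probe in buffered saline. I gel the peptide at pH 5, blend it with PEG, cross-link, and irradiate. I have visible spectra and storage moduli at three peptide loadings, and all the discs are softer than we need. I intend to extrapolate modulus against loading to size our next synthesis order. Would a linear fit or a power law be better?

Hold off on either fit until you know whether pH 5 is limiting polymerization. All your loadings share that condition, so the extrapolation could have you buying extra peptide to make up for peptide that never reacted. Protonating glutamates promotes gelation, but diacetylenes seem to need a precise mutual orientation, and stronger assembly can work against it. A poorly chosen pH can plausibly cost half the final stiffness or more.

First, dissolve some peptide to about 5 mM in water without added salt. Use pH 7 as your starting point and bracket it with 5 and 9. The neutral sample will probably pipette easily, which is fine because long fibers do not require a gel. Irradiate all three alike and scan them from 30 seconds through one hour. Pick the greatest integrated absorbance over 400–700 nm, then fine-tune nearby. Check A640/A530 too, as a high value means ordered blue polymer. Neither figure tells you the fraction converted. Do run this screen, since the case for pH 7 rests on one molecule and the mechanism is unproven.

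Next, rebuild the discs with every ingredient preadjusted to the winning pH. Try 50 mM amphiphile in 10% multiarm PEG, with the cross-linker going in last. A cationic linker is worth testing, because opposing the fibers' charge can add severalfold stiffness. Once the matrix sets, irradiate under mineral oil until the slowest formulation's modulus stops climbing. About 45 minutes is a reasonable first guess for an intense 365 nm lamp.

Measure moduli before and after exposure at 1 Hz and 0.1% strain, alongside a control that cannot polymerize. Then soak the discs in your saline for a day and measure again, allowing for a loss of perhaps three quarters.

Finally, repeat your loading series and size the order from the soaked values. Rescreen if you switch sequence, salts or lamp.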